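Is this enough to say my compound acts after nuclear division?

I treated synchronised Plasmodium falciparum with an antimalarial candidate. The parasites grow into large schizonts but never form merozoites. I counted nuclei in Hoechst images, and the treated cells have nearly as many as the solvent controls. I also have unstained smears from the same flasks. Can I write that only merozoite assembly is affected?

Not yet. Plasmodium segregates chromosomes inside an intact envelope, and its final nuclear division accompanies segmentation. If that division fails, one nucleus can show two spots, leaving your count nearly normal.

Stain those smears with Giemsa and count nuclear bodies. Relabel your existing counts "Hoechst foci", bin both identically, and compare treated with control within each stain. Many foci but few Giemsa nuclei suggest segregation without the final division. Evidence for this comparison is thin, and Giemsa can merge crowded nuclei, so image the envelope before claiming either outcome.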